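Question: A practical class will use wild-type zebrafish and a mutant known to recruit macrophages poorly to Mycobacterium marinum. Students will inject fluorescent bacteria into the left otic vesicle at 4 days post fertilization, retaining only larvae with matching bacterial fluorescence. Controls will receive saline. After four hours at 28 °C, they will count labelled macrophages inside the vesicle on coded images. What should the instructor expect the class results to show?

Model answer: Beginners might deliver uneven doses, but selecting larvae by bacterial fluorescence takes care of that.

The prediction turns instead on the assumption that cells drawn towards a structure finish up within it. A tally taken inside any enclosure reflects both how many approach and how easily they get in. If few get in, a large gathering and a small one can yield much the same tally.

The enclosure here is the otic vesicle, and ease of entry depends on larval age. At 3 days, counts inside it can expose a recruitment defect. At 4 days, macrophages enter less readily and accumulate around the ear. The instructor should therefore expect interior counts that understate recruitment, possibly with few cells even in wild types, and the gap between genotypes may shrink or disappear. Students could wrongly decide that the mutant is normal or that the infection attracted nothing. No numerical prediction is justified, because the evidence is qualitative and some cells do still enter.

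The simplest repair for a class is to set up the crosses a day later and inject at 3 days. If the age cannot change, students should count both the vesicle and a border of tissue around it. The instructor should fix the border beforehand, extending it to where infected wild types no longer have a higher macrophage density than saline controls. Students then add the two counts and subtract the saline mean for the matching genotype.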